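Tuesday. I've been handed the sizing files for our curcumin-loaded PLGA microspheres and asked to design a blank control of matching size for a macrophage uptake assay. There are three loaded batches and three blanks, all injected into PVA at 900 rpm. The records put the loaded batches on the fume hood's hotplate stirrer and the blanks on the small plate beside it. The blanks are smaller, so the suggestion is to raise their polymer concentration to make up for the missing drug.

Particle size reflects the agitation a stirrer actually delivers, and two models set to 900 rpm need not deliver the same amount. Their particles can differ in diameter by around a third. So I don't yet know that curcumin changes size at all. If I add polymer now, I may be compensating for a machine, and my controls would stop matching once someone swapped plates.

Could I dismiss this because the triplicates are tight? No, each trio shares one instrument. I'm also tempted to use the 1/rpm rule to argue that no motor is that far off, but that says little about how each plate couples to the bar and drives it.

I'll first make three blank batches on the hotplate, using the loaded batches' vessel, bar and needle, and measure at least 200 particles. If the batch means now match the loaded ones, the recipe can stay. If a gap remains, I'll tune speed or polymer concentration on that hotplate.

I won't rescale the old measurements. Evidence on stirrer differences is too sparse to supply a correction, or even its direction.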